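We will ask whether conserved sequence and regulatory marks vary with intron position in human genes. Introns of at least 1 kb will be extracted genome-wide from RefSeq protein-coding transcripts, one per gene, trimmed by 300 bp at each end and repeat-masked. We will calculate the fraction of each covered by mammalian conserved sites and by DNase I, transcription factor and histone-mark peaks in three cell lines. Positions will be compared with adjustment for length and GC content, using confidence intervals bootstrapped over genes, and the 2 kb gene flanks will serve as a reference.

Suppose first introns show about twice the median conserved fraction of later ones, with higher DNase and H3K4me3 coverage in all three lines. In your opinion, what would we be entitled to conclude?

The obvious reading is that first introns are richer than later ones in conserved sequence and active regulatory chromatin. Trimming removes splice-site signals, length and GC content are adjusted for, and the pattern recurs in three cell lines.

It could be undone if the signal belonged to other genes whose exons or promoters overlap first introns. To double a genome-wide median, however, such overlaps would have to be widespread and strongly concentrated in first introns. They affect a minority of introns, often cover only part of their length, and occur in later introns too. They can produce striking outliers and add a little to mean peak coverage, but are very unlikely to create this pattern. Excluding them is an easy supplementary analysis that should leave the ranking intact.

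The obvious reading holds. Among human introns of at least 1 kb, first introns contain about twice the conserved fraction and more open, H3K4me3-marked chromatin, consistent with their position beside the promoter and a greater share of regulatory sequence.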